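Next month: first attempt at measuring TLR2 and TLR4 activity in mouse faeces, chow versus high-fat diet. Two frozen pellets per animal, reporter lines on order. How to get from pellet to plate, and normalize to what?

I'd make a clarified PBS extract, normalize to faecal weight, and report activity as ligand equivalents per gram. Use one pellet per mouse and keep the second in reserve. Assuming SEAP reporters such as HEK-Blue, this is a reasonable starting protocol.

- Weigh the pellet frozen and add cold, endotoxin-free PBS to 50 mg/ml. Soften on ice for 15 minutes, then vortex for 5 minutes. Avoid harsh bead beating unless you also want ligands from intact bacteria.
- Spin at 10,000 g for 10 minutes at 4°C, pass through a low-binding 0.22 µm spin filter and freeze single-use aliquots at minus 80°C. This measures soluble activity. To include particle-bound ligands, use heat-killed, unfiltered homogenate.
- Pilot tenfold dilutions from 1:10 to 1:100,000 on a pool from each diet, then choose three that fall within the standard curve.
- Add 20 µl of sample to 180 µl containing about 25,000 TLR4 or 50,000 TLR2 cells, in duplicate. Incubate for 18 to 24 hours, then assay the supernatant.
- Put both diets on every plate, with blanks, a pooled reference and standards of about 0.01 to 100 ng/ml, using ultrapure LPS for TLR4 and Pam3CSK4 for TLR2.

Run the matching parental line, because HEK cells can respond to flagellin through their own TLR5. Include extract without cells too, since faecal alkaline phosphatase can mimic SEAP and varies with diet. If it does, heat the culture supernatants at 65°C for 15 to 30 minutes, which SEAP tolerates. In the pilot, check viability and recovery of spiked ligand, and dilute further if either is poor.

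Wet weight is the usual denominator, but these diets change water content and faecal output considerably. I'd dry part of the second pellet to express results per dry gram as well. Add 16S qPCR on the remainder if you want to distinguish more bacteria from more activity per bacterium.

Check now that you've ordered mouse TLR4, as human TLR4 responds differently to underacylated LPS.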